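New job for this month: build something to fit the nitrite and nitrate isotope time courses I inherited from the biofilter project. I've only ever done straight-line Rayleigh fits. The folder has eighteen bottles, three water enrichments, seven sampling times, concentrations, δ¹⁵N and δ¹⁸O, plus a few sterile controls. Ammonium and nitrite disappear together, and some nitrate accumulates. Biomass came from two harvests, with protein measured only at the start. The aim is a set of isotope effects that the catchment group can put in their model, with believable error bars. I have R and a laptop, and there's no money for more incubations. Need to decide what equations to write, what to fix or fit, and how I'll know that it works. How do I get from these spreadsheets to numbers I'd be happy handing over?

I'd write one forward model and fit each bottle separately before pooling. This looks like anammox, so first check for roughly 1.3 nitrite consumed and 0.26 nitrate made per ammonium. Large departures suggest additional denitrification or nitrification.

Write mass balances for the light and heavy isotopes in each pool, covering ammonium consumption, nitrite reduction, nitrite oxidation and nitrite-water oxygen exchange. Nitrate takes two oxygens from nitrite and one from water. Use deSolve and minpack.lm, weighting residuals by analytical error.

Fit concentrations first, with a rate per bottle, so the missing protein hardly matters. Add nitrogen, then oxygen. Fix water δ¹⁸O at measured values, constrain abiotic exchange from the sterile controls, and take the equilibrium offset from the literature (about 12‰ at 30°C). Fit extra biological exchange, and allow isotope effects either sign. Check whether nitrite was removed before nitrate analysis, since carryover biases everything.

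Before trusting it, confirm that a single reaction without exchange reproduces Rayleigh, recover known parameters from simulated noisy data, and predict each water enrichment from the other two. If parameters trade off, fix one from published work or report their combination.

Plot every parameter, including combinations, against water δ¹⁸O within each harvest, and pool only if there's no trend. True isotope effects don't depend on the water, but with rapid exchange even good fits can drift, probably because the label magnifies errors in modelled exchange. If yours do, refit at several fixed exchange rates. If drift persists, favour the water nearest natural abundance, though it may still be biased, and give the full range as model uncertainty.

For error bars, bootstrap whole bottles while varying the fixed inputs, and fit each harvest separately as a check. Hand over estimates, 95% intervals, covariances, temperature, pH and your sign convention, noting that exchange needs reassessing at field cell densities.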